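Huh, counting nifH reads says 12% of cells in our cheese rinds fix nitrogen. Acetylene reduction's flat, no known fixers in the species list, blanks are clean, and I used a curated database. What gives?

Those are probably false matches. Even a curated nifH database attracts reads from related proteins if it offers them nowhere better to land. I'd check these in order:

1. Count nifD and nifK too. Fixers need all three genes, so length-corrected coverage and best-hit taxa should roughly agree, allowing for extra nifH copies. If nifH is far higher, report all three and provisionally favour the lower, taxonomically plausible estimates.
2. Related ATPases such as ParA and MinD share NifH's nucleotide-binding motif. Search 100 of your hits against NCBI nr with BLASTX, and see whether they pile up on that motif. If other proteins win, add them as decoys and keep only reads matching NifH best. That should bring the three genes together.
3. Normalisation could be inflating a few real hits. Check raw counts, and divide length-corrected nifH coverage by that of single-copy genes.
4. If all three genes stay high, an unclassified organism could carry them without using them, since rinds are rich in fixed nitrogen.

If it's still ambiguous, assemble and inspect the neighbouring genes. Without nifD and nifK, trust your acetylene result.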